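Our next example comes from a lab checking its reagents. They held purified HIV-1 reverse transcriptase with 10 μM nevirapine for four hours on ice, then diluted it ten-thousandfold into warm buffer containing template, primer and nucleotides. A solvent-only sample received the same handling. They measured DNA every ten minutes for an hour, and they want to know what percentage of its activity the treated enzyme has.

Fit the linear part of each curve, divide the treated slope by the control slope, and multiply by 100. That ordinary calculation is enough. When nevirapine is removed from cultured cells by changing the medium, synthesis can remain low for hours, so you cannot assume a restart. Here we have purified enzyme, with no cells to retain drug or respond to it and no particles to decay. Dilution leaves 1 nM nevirapine, far below the concentration needed for half inhibition. Expect similar slopes, and report their ratio.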